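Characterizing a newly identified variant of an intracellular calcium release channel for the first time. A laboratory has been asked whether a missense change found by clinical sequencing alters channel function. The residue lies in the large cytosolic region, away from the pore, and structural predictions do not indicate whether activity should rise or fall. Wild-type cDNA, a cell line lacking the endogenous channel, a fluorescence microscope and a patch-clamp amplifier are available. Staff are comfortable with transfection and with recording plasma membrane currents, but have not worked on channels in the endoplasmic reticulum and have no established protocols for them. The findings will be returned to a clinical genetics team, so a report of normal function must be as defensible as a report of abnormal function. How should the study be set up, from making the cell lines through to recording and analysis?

Compare variant and wild type in stable lines with matched expression, using calcium imaging first and single-channel recording second. Sequence the entire mutated cDNA, then make inducible lines or at least three clones each. Include empty vector and known benign, gain-of-function and loss-of-function controls, and confirm expression and ER localization.

With Fura-2, measure resting calcium, spontaneous activity, store content and a full agonist dose response, using carbachol for IP3 receptors in HEK cells or caffeine for ryanodine receptors. Store content matters because a leaky channel can deplete the ER and mimic loss of function.

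For recording, patch the outer membrane of isolated nuclei, which is continuous with the ER and suits your amplifier. Start in symmetrical 140 mM KCl with pipettes of about 10 to 20 megohms, and allow a few months to learn on wild type. Measure conductance, open probability and dwell times across buffered calcium concentrations, including submaximal ligand, since saturation hides sensitivity shifts. If yields are poor, seek a bilayer collaborator.

For IP3R1, saturating free ATP can hide weakened inhibition by high calcium, even at submaximal IP3. Record in magnesium-free solution with 100 µM ATP, near its EC50, then with 5 mM, taking measured free calcium up to 300 µM in each. Other IP3 receptor subtypes may differ, so measure their ATP EC50 and work near it.

Analyze blind, treat independent preparations as replicates, and set sample sizes and equivalence margins beforehand. Report normal function only if the abnormal controls were detected and the variant's confidence intervals lie within the benign range in both imaging and recordings. Follow ClinGen's PS3/BS3 guidance, and state which forms of regulation went untested.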